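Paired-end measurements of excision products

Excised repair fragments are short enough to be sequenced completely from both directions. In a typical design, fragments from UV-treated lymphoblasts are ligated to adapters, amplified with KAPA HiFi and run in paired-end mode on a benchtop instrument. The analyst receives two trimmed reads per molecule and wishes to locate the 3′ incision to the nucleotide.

The natural approach is to trust ends on which both mates agree. Yet both describe one PCR product. When a fragment lacks its 3′ adapter, the primer may bind adapter-like insert bases, which trimming subsequently removes. Both mates then support an end too near the lesion, beside a spurious motif.

Instead, tabulate by insert length how often the next three genomic bases equal the adapter's first three. An excess over chance, greatest in short inserts, suggests mispriming. In that case, reject all matching pairs, whatever their length, before mapping incisions.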